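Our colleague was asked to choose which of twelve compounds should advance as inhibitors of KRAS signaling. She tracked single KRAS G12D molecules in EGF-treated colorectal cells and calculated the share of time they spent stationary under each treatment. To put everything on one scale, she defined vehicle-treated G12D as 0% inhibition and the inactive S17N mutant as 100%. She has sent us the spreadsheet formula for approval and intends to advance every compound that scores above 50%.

Replace S17N with serum-starved or receptor-inhibited wild-type before selecting any compounds. KRAS stops when it binds any slow partner, including its activator. After EGF, SOS1 can be trapped about twice as much as the effector BRAF, which probably explains why S17N, a tight binder of exchange factor, can stop more than G12D. If that happens here, her scale runs backward, and a compound that reduces trapping gets a negative score.

She should calculate T as trapped time divided by tracked time, comparing compound and vehicle at the same time after EGF. Once she has confirmed that the new reference lies clearly below vehicle, the score is 100 × (T_vehicle − T_compound)/(T_vehicle − T_reference).

This score measures reduced trapping. A compound that held KRAS on SOS1 could block signaling and still score badly, so she should measure GTP loading by pull-down before discarding those that raise trapping. High trapping with low loading calls for two-color imaging with SOS1.

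Laboratories disagree about S17N, so she should also plot her unnormalized controls to see where it falls.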